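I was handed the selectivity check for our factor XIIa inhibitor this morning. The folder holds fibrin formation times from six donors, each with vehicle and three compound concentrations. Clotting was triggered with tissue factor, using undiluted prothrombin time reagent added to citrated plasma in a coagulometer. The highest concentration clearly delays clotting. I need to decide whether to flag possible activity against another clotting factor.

Could this be on-target? In short arterial whole-blood perfusions, fibrin on immobilised tissue factor can remain partly XIIa-dependent. Results differ among laboratories, so in that setting I would check with corn trypsin inhibitor.

These data are ordinary prothrombin times, though. The reagent supplies so much tissue factor that even factor XII-deficient plasma clots normally. Blocking XIIa cannot explain the delay.

I will flag it, report each donor's treated minus vehicle time, and request a thrombin time plus assays against purified thrombin, Xa and VIIa.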